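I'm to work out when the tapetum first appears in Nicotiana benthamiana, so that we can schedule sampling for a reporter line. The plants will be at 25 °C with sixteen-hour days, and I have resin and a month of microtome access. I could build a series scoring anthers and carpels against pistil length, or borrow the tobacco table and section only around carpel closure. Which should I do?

The shortcut lets one organ tell me when to look at another. That assumes they change in step, but the rows of a table aren't equal slices of time, and a leisurely change can stretch across several. By the time it finishes, the event I want may be long over.

For me, that would mean starting at carpel closure, finding a tapetum in my youngest sections and dating its origin too late. We would then miss the reporter's earliest activity.

Short-day tobacco has just this problem. Its inner tapetum arrives about two days before the tips fuse, so unfused carpels don't tell the anther's stage. I can't carry that interval over to another species under longer days, but it gives me reason to check.

I'll build the series, beginning before the carpels arch. Each bud gets a pistil length, taken from sections below 3 mm, and separate entries for inner tapetum, outer tapetum and fusion. I'll confirm fusion in sections too, since touching tips can look joined. Buds that contradict the table stay in the plot. If open carpels turn up on both sides of tapetum onset, I'll reject them as a marker and write the sampling schedule in pistil lengths.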